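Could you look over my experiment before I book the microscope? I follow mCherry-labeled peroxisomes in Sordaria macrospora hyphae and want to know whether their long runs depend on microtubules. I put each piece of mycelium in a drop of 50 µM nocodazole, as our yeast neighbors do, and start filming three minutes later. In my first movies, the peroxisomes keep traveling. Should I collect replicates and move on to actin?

Calling these runs microtubule-independent could be wrong, because surviving bundles may still carry peroxisomes. In the related Podospora anserina, bundles tolerate 175 µM, and immediate removal needs about 350 µM. Reports vary between labs, so check Sordaria directly. Make a 33 mM stock in DMSO, which keeps solvent near 1.1% at 350 µM. Mount hyphae expressing fluorescent tubulin in roughly twofold steps from 30 to 350 µM, and look after your usual three minutes. Refilm peroxisomes at the lowest dose that removes the bundles, alongside matched DMSO controls.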